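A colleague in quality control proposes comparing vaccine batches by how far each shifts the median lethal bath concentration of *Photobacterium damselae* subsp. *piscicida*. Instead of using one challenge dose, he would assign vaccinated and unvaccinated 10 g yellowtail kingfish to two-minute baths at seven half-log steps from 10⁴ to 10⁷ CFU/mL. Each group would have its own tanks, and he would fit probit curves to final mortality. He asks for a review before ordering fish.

The design requires mortality to rise with concentration, and these baths are unlikely to provide that. Intact juvenile kingfish suffer some deaths after a two-minute exposure, but their survival stays relatively high, with no consistent gradient over the proposed range. A fitted median would be unstable or extrapolated. Closer dose spacing does not address the cause, which is the bacterium's poor passage across skin and mucus. A small tail cut gives the same baths a dose response, with high mortality at the upper end.

I recommend these revisions.

1. Have the ethics committee approve the wound along with the challenge.
2. Anesthetize every fish, make a single 1–2 mm cut on its tail with a scalpel, and give the two-minute bath.
3. Check the isolate. The benefit is known for one isolate in fish of this size. For another, expose small cut and uncut groups to the highest planned dose, with matching anesthesia and separate tanks. If only the cut fish show enough culture-confirmed disease, entry is limiting here as well. If uncut fish show enough, the plain bath can stand.
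4. Titrate in cut, unvaccinated fish from the assay cohort, and use their response to choose the concentration series.
5. Apply the identical procedure to every vaccine batch and to the controls, then fit the curves.

Should the committee reject wounding, intraperitoneal injection also produces dose-dependent mortality. It needs its own titration, because replicate tanks can disagree at low doses and a heavy dose can kill vaccinated fish too.

Both routes can miss immunity acting at the skin, and how well wounded immersion measures vaccine protection isn't established. He should therefore describe any shift as protection against this particular challenge.

I would approve the order once the tail cut and preliminary titration are in the plan.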